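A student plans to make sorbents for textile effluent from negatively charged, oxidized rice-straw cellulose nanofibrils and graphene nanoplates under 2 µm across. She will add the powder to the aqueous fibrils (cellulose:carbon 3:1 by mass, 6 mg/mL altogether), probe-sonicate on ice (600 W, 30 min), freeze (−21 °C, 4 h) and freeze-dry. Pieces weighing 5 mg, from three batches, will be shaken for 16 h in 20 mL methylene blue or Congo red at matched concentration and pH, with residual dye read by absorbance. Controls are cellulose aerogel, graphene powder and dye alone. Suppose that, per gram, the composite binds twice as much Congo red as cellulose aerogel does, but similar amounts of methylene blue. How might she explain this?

Oxidized cellulose carries carboxylate groups that attract cationic methylene blue. They repel Congo red, an anionic sulfonated dye, limiting its uptake despite some hydrogen bonding. Graphene offers largely uncharged aromatic surfaces that can bind either dye through π–π stacking and hydrophobic contact.

Those surfaces must be accessible, so could the graphene remain in large clumps and make this a measure of poor mixing? That is unlikely here. Charged nanofibrils are good dispersants for graphene, they are in threefold excess, and 30 minutes of probe sonication is vigorous treatment for such small plates. The fibril network then hinders settling until it freezes. Any remaining clumps would reduce graphene's contribution, so they would not explain a doubling of uptake.

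She can therefore explain the result by two complementary kinds of binding site. For Congo red, replacing a quarter of the cellulose with graphene exchanges a relatively poor sorbent for one well suited to the dye's extended aromatic structure. For methylene blue, the same replacement removes a quarter of the carboxylate sites, but adsorption on graphene roughly makes up the loss.

If the contributions simply add, graphene would be binding roughly five times as much Congo red per gram as cellulose, and about as much methylene blue, which she can compare with her powder control. The composite thus gains uptake of the anionic dye while retaining cellulose's uptake of the cationic one.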